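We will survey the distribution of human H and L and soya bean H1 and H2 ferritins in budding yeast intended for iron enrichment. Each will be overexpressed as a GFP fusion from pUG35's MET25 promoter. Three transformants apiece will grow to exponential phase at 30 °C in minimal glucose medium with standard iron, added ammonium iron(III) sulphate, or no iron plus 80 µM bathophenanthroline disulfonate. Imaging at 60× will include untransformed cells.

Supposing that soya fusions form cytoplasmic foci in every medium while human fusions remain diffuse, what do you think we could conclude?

The most useful detail is that the human fusions stay diffuse while carrying the same GFP, from the same vector and promoter, in the same media. Untransformed cells only control for autofluorescence, so one might ask whether GFP itself forms the foci or relocates with iron. If it did, the human fusions should show that too. Free GFP is normally diffuse through the yeast cytoplasm and nucleus, and there is no iron-dependent shift here to explain. The lack of a GFP-only strain therefore does not undermine the comparison.

With agreement across three transformants each, you could conclude that the ferritin portion determines the difference: overexpressed soya H1 and H2 fusions concentrate in cytoplasmic foci, whereas human H and L fusions remain dispersed. Because the foci persist with both added iron and chelation, their formation does not require iron supplementation and is not prevented by iron limitation. They could be clusters of assembled ferritin or deposits of aggregated protein, so describe them as foci and leave iron storage capacity to your enrichment measurements.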